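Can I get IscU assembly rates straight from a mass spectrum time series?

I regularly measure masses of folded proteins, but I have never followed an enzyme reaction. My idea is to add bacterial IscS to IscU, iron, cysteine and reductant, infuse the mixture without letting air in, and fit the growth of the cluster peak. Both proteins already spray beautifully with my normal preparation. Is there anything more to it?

Yes, your buffer now has to support catalysis. If your normal preparation uses ammonium acetate, it is fine for weighing proteins but inhibits this reaction. You could fit a lovely curve that mostly reflects a hampered desulfurase.

Run the reaction in 200 mM ammonium formate adjusted to pH 8.0 instead. A suitable anaerobic mixture is 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine, 2 mM DTT and finally 0.2 µM IscS. Stay near that 1:50 enzyme ratio, because more IscS produces sulfur adducts that obscure the product.

Do not fit anything yet, though, because formate holds the reaction back too. Watch the same mixture at 456 nm, next to a matched control in 50 mM Tris, 150 mM NaCl, pH 8.0, and take the ratio of the starting slopes to quantify the loss.

Now infuse a new batch and follow the species about 174–176 Da heavier as a fraction of all IscU. Check it against the formate absorbance curve, and use the rates only for comparisons within that buffer.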